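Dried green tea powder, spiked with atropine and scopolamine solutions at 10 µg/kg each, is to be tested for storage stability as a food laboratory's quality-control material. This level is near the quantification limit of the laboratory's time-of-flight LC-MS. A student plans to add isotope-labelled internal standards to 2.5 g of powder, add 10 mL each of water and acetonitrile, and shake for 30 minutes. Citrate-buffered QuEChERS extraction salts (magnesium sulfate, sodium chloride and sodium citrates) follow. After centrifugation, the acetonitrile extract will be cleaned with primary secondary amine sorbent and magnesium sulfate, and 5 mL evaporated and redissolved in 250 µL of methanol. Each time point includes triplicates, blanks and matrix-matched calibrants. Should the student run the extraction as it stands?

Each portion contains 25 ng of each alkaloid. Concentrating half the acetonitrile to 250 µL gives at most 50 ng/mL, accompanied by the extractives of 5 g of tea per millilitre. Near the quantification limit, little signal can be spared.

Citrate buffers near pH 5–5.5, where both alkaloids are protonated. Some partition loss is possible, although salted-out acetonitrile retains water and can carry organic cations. The labelled standards would be lost in the same proportion, preserving the calculated concentration while both peaks sank towards the noise. The point to decide is thus whether an aqueous layer should be created at all. Dry tea supplies almost no water of its own, and the customary 10 mL is meant to free residues held within the tissue. A spike added to the powder may be accessible without it.

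This gives grounds for doubting the hydration step, but no estimate of its cost. Only trial has shown that acetonitrile alone, with prolonged shaking, usually gives distinctly larger atropine and scopolamine peaks from spiked tea. Their charge offers a plausible explanation. The evidence is sparse and may not extend to alkaloids inside contaminating plant fragments, but spiked powder is exactly the material being tested here.

The plan should be revised to a dry extraction, using 20 mL of acetonitrile, 30 minutes of shaking and then about 1.6 g of the buffered salts, with the later steps unchanged. Because time zero cannot be repeated, duplicate portions should first be extracted this way alongside duplicates that also receive water. Their peak areas, before any internal-standard correction, will indicate how much signal hydration would have cost.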